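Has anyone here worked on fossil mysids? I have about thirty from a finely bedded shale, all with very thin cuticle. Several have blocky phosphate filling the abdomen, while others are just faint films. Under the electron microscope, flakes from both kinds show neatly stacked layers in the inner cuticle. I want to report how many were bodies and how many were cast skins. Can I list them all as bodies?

No, the layers cannot establish that. Reading intact lamination as a carcass comes from heavily calcified lobsters, and thin-shelled prawns can keep it in their moults. The prawn evidence is slim and may not extend to mysids, so test the feature on your own material after sorting it another way.

Start with that blocky phosphate. If it is muscle, those individuals are carcasses. Next ask whether comparable specimens in the same beds routinely preserve muscle, because only then can an empty film count as a moult.

View the films in ordinary light and at 365 nm, which reveals faint outlines. Either tissue can shine, so measure emission through a 410 nm long-pass filter at several patches, each around one square millimetre. Normalise every curve to its highest value and compare it with definite muscle and cuticle from your shale.

Report well-exposed films lacking the expected muscle as moults, and doubtful ones as indeterminate. In prawns, losing just the carapace adds confidence where burial was calm and fast, but check how mysids shed before borrowing that clue.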